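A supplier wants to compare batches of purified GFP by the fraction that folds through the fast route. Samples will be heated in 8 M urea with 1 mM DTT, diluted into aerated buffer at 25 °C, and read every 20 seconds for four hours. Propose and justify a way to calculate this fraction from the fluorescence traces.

Model answer: A fraction carries an assumption about what belongs in its total, and any unrecognised contribution distorts it. Similarly, dividing a rat's wait between meals by its last meal's size ignores food still in the gut, making small meals seem especially satisfying.

Dividing by total recovery would assume that all new fluorescence reports folding. Yet even unreduced GFP can owe 10–20% of it to a slow phase, probably maturation of immature protein. The fast fraction would fall by 10–20% of its value, and a batch could be wrongly judged to fold differently.

Fit three exponentials, leaving the slowest rate free and expecting about 0.02 min⁻¹. Separately, denature with 5 mM dithionite and measure reoxidation after dilution into dithionite-free buffer. If these rates match, list the third amplitude as maturation and compare batches by A1/(A1 + A2), using only the two faster amplitudes.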